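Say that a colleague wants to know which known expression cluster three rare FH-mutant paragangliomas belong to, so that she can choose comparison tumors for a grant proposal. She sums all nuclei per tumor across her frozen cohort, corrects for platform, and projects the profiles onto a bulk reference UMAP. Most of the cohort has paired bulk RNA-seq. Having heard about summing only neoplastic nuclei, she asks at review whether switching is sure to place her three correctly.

No, it isn't guaranteed, as results differ from lab to lab. Her current sums will generally match bulk, but normal nuclei sometimes pull one away, and a neoplastic-only sum is the first remedy to try.

She should select neoplastic nuclei by markers and inferred copy number, sum them, and process that set like the first. Then she should compare both with the paired bulk samples, by cluster and correlation. She should place her three tumors using whichever agrees better across the cohort, or either if they perform alike.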